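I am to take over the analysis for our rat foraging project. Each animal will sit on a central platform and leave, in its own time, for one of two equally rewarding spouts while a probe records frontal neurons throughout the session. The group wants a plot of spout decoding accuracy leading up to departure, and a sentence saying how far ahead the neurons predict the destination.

That plot won't justify that sentence. Counting backward from departure conditions on a future event. Done to a sluggish random walk with no forecasting power, this still yields early above-chance accuracy, because states forced apart at the action were also apart shortly before. Whether that explains much in real cortex remains open.

I need evenly spaced windows of past spikes, each labeled with the next spout and scored on held-out blocks, with time until departure playing no part. I'll write "predicts" only if these beat a no-signal baseline. Otherwise I'll describe any rise as classification, without dating the decision.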